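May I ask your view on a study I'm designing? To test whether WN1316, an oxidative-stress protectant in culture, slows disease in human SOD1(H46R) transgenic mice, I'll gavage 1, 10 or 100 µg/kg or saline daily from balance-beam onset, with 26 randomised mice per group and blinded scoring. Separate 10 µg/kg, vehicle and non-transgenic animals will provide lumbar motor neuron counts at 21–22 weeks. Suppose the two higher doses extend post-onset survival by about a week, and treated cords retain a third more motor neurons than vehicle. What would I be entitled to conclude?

You could conclude that WN1316, started at onset, modestly prolongs survival in these mice and preserves lumbar motor neurons at 10 µg/kg. I'd first wonder whether a week could be noise, but 26 randomised mice per group with blinded scoring can reasonably resolve that, provided the survival analysis bears it out, and two doses agreeing helps. Dosing begins after signs appear, so delayed onset can't explain it. Then the separate cohort points the same way, with more neurons remaining at a matched age, and the non-transgenics show how complete that rescue is. Together, that supports slowed progression in this model. Whether it works by limiting oxidative stress in the cord remains a hypothesis.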